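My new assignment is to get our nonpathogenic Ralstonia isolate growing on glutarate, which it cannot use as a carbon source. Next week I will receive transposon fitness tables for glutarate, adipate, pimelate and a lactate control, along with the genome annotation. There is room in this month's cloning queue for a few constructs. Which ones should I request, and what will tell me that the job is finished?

I'm finished when a deletion strain grows well. A huge score can't promise that, because it only measures enrichment over mostly nongrowing mutants. I'll test the top deletion against wild type first. If it struggles, I'll pick a second regulator that is positive on glutarate, even faintly, strong on a related diacid but not lactate, and beside catabolic genes. In one Ralstonia strain, a repressor deletion that gives no growth alone makes the top deletion grow robustly. Mine may differ, so I'll reserve slots to compare the double with both singles before dropping either gene.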